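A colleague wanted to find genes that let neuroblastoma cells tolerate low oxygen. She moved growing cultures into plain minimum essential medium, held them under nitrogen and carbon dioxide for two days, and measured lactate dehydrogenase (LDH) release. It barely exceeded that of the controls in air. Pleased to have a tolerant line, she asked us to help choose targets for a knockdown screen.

Low readings like these can arise when cells need little energy. Her plain medium supplied glucose but no serum. Without serum, protein synthesis slows, and glycolysis can apparently cover the remaining ATP demand. She could spend the whole screen studying tolerance that her medium change created.

Before choosing genes, she should compare cultures with and without 10% serum, in hypoxia and normoxia, at 24, 48 and 72 hours. This check matters because the effect is known from a single line and findings vary between labs. Some non-neuronal tumour lines die more readily in hypoxia when serum is cut.

She should gas the media with 95% N₂/5% CO₂ for about 15 hours and apply them to unstarved cells just before hypoxia. Percent release is 100 × (sample − blank)/(maximum − blank), using matching cell-free medium and Triton-lysed wells for each condition.

If injury appears with serum and 5 µg/mL cycloheximide prevents it, she should redesign the screen in full serum, expecting knockdowns that slow translation to protect.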